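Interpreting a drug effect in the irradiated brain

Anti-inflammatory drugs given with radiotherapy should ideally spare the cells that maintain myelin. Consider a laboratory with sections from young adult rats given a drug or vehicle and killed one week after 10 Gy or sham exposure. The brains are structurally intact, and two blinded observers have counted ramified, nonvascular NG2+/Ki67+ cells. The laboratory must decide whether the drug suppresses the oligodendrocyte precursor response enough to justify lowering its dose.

Ramified NG2+/Ki67+ cells can include microglia, which need neither a lesion nor a rounded shape to divide. In young adult rats, dividing microglia are roughly eight times more abundant a week after 10 Gy. A drug that merely quiets them could therefore appear to suppress precursors, and both observers would make the same mistake.

The dosing decision requires separate counts. Tissue from all four groups is labeled jointly for NG2, Ki67 and Iba1, and markers are assigned to individual nuclei in optical sections about 0.5 µm apart. Any Iba1+ cell is recorded as a microglial cell or macrophage, whatever its NG2 signal. Nonvascular NG2+/Iba1− cells are presumptive precursors, an identity checked with PDGFRα on additional sections. Both dividing populations are then expressed per cubic millimeter for each region. One shared correction factor will not serve, because the drug may itself change the microglial share.

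A decline confined to Iba1+ cells gives no evidence of precursor suppression. A decline among Iba1− precursors supports the concern, although effects on myelin require separate measurements.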